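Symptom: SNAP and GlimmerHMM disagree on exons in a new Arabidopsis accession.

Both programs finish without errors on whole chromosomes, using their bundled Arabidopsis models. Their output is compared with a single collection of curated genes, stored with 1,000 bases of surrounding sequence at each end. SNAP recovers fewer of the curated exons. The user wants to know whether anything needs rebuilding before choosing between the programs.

Leave the collection as it is. A shared flank length can handicap one finder when both are trained on the export, and lengths should then be tuned for each. These models were already trained, so your flanks played no part in the disagreement.

Make the ordinary checks. Confirm that reference and predicted exons use the same chromosome coordinates, restrict scoring to curated coding spans, and require both boundaries to match. If the gap remains, accept it as a difference between the bundled models, and choose using both sensitivity and specificity.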